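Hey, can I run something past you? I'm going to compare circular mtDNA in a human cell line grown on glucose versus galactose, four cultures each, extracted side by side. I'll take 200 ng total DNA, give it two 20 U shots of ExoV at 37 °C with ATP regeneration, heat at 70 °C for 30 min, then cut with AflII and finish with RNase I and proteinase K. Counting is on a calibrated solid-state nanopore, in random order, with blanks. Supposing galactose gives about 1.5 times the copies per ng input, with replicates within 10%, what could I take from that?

Let's start with whether ExoV could eat the molecules we want to count. It needs a free end to degrade duplex DNA efficiently, so closed circles survive, and simply nicked circles largely do too. We will lose mtDNA that was already linear or broke during extraction. To create a 1.5-fold difference, though, we would need to recover a third fewer circles from every glucose culture, which is unlikely with side-by-side extraction of the same line. The order also protects us: thirty minutes at 70 °C inactivates ExoV before AflII creates ends.

Next we ask whether leftover enzymes or genomic scraps could be counted. They can produce brief blockades, but kilobases of DNA give much larger event areas, which our calibration lets us select. Blanks carried through the enzyme steps show what leaks into that window. Any equal reagent background would shrink the ratio, and random order keeps pore drift from favouring either medium.

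Finally, we look at the denominator. Total DNA is overwhelmingly nuclear, so copies per ng effectively measures circles relative to nuclear DNA. It translates into copies per cell only if DNA content per cell is similar.

With a 50% difference against replicate spread within 10%, we can take the result at face value: galactose-grown cells have about 1.5 times as much recoverable circular mtDNA per unit of total DNA. That fits their greater reliance on oxidative phosphorylation, although it doesn't tell us whether replication rose or turnover fell.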